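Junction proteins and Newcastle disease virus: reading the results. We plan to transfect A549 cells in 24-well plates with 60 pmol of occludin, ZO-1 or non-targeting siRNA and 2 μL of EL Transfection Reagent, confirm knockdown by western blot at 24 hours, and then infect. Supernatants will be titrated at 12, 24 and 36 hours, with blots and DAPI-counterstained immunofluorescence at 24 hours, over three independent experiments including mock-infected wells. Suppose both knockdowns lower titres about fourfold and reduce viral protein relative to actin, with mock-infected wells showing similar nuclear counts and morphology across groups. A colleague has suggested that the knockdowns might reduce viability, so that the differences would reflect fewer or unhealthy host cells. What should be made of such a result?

I start with what the cells go through. They take up lipid and siRNA, lose much of their occludin or ZO-1 over a day, and then face washes, inoculation and further incubation. Weakened junctions could let some detach, and 60 pmol is a fairly high dose, roughly 120 nM in an assumed 0.5 mL. So the colleague's suggestion is reasonable, although the non-targeting cells experience the same reagent and RNA load.

How much damage would it take? For cell number alone to lower titres fourfold, about three quarters of the producing cells would have to be missing. Yet the mock-infected wells, which have been through the same transfection and handling, show similar nuclear counts and morphology at 24 hours after mock infection, about 48 hours after transfection. Viral protein also falls relative to actin, which simply having fewer cells would not readily explain. Could the cells be present but too sick to make virus? A subtle metabolic change is possible, but toxicity sufficient to cut output by 75% would usually slow growth or cause rounding and nuclear condensation over two days. The imaging does not cover the 36-hour harvest, so I would lean most on the 24-hour comparison.

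I also wonder whether a particular siRNA could trigger interferon or silence an unintended gene, since Newcastle disease virus is interferon-sensitive. The non-targeting control does not exclude sequence-specific effects, but two different knockdowns in the same junction complex would have to produce similar artefacts. That is less likely than a shared effect of the targets, and an independent siRNA or rescue would strengthen the attribution.

I would read the result as evidence that occludin and ZO-1 support efficient Newcastle disease virus infection in A549 cells, with depletion lowering yield about fourfold. Reduced viability is an unlikely explanation, and I would answer the colleague with the mock-well counts and actin-normalised blots. The experiment leaves open whether entry, replication or spread is affected.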